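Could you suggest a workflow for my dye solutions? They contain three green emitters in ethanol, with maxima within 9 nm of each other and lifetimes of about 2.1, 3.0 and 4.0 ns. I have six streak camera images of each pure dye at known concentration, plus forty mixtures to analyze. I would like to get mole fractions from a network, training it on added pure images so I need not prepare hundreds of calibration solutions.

The decisive choice is to give every wavelength's decay the same starting height. Scaling an image as a whole lets the network depend on those few nanometers of spectral separation. Small spectral discrepancies in actual solutions can then inflate one dye and erase another, with no warning from synthetic tests.

Here is my plan.

1. Remove background and keep 10 ns from each peak, binned at 100 ps and 1 nm.
2. Match exposures and divide each pure image by its concentration, preserving relative brightness.
3. Create fraction-weighted sums across the composition range, shuffling your six replicates. Finish this before equalizing heights, or the fractions will be mislabeled.
4. Trim the weak spectral wings where replicate lifetimes become erratic, and freeze those boundaries.
5. For every image, summed or measured, fit a smooth polynomial through the channel maxima and divide each channel by its fitted height. Flatten these images for the network.

Regard this as a lightly tested default. Before analyzing your forty, prepare a few known solutions and see whether it beats whole-image scaling on your camera.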